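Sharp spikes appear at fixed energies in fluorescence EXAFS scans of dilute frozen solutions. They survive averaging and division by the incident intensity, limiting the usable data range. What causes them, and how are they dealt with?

The likeliest cause is Bragg diffraction from ice crystals. As the energy scans, individual crystallites meet the diffraction condition and throw intense elastic scatter into the detector, saturating it or leaking into the fluorescence window. The other main candidate is monochromator glitches, where an extra reflection in the crystals changes the incident intensity. These fail to divide out if the detectors respond nonlinearly or the sample is uneven. Both recur at fixed energies, so averaging won't remove them.

To tell them apart, plot I0 and each detector element separately, then rotate the sample a few degrees and rescan. Ice peaks usually affect only some elements and move or vanish on rotation. Monochromator glitches appear in I0, affect all elements, and stay put.

For ice, make the sample freeze as a glass. Add 20 to 30% glycerol by volume, or up to 50% if needed, and freeze rapidly in a thin cell. Check that the additive doesn't alter the metal site, and try ethylene glycol or sucrose if it does. Keep frost off the windows too. With existing samples, find a cleaner angle or spot and exclude the affected elements before averaging. A Z−1 filter with Soller slits and a tight fluorescence window also help. If additives are unacceptable, freeze in cold isopentane or grind the frozen sample under liquid nitrogen.

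For monochromator glitches, check harmonic rejection, amplifier offsets and ion chamber linearity. Keep detector dead time to around 10 to 20% or less, correct for it, and put the beam on a uniform, crack-free region. Ask the beamline staff whether another crystal set or azimuthal orientation is cleaner over your range.

As a last resort, delete spikes only a few points wide before background subtraction, and confirm that the fit is unaffected. For broad distortions, shorten the k range instead. Always save the individual detector channels, since a spoiled average can often be rescued from them afterwards.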